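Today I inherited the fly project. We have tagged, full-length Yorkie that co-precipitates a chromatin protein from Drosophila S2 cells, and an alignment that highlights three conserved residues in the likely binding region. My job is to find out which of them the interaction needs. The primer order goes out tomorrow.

Most people would make three alanine mutants and call any missing band a lost contact. But a substitution might increase Yorkie's inhibitory S168 phosphorylation and lose the partner indirectly.

I will make each with and without S168A, add wild type and S168A alone, and measure partner and phospho-S168 per precipitated Yorkie. I will compare singles with wild type and doubles with S168A. More phosphorylation plus recovery in the double would suggest regulation. I will call a residue necessary only if its mutant folds properly and fails on both backgrounds.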